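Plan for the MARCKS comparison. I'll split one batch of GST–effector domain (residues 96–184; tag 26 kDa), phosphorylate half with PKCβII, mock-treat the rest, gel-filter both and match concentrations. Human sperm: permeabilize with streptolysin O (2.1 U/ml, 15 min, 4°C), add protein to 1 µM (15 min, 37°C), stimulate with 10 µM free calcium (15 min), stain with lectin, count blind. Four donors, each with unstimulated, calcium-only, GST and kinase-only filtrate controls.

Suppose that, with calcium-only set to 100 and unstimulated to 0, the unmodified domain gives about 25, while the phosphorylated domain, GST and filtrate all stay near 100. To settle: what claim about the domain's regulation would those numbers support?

The unmodified domain removes about 75% of the calcium-evoked acrosomal response, whereas the phosphorylated domain removes essentially none. GST alone is inactive, and splitting one batch makes the kinase treatment the main difference between the proteins.

Unequal entry could mimic this pattern, since phosphorylation reduces the domain's positive charge. However, streptolysin O forms pores up to roughly 30 nm across, much wider than the fusion protein, even as a GST dimer of roughly 70 kDa. A few phosphates barely alter its size, and 15 minutes is ample for diffusion over these distances. To erase the inhibition, they would have to exclude most of the protein, which is implausible. If anything, the more basic, unmodified form should be delayed by sticking to surfaces, yet it is the one that works. Weaker retention of the phosphorylated form on internal membranes would be part of the regulation itself.

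Gel filtration raises a separate question. It removes ATP and other small solutes, but PKCβII, at roughly 80 kDa, could travel with the fusion dimer, as could any activating lipid vesicles. These might stimulate exocytosis and conceal continuing inhibition. They would have to restore about 75 points, however, while the kinase-only filtrate leaves the response near 100. A ceiling on the response could hide some stimulation, but complete rescue by residual kinase is much less likely than loss of the domain's activity. Matching concentrations after filtration also covers differential losses on the column.

The numbers would therefore support the claim that the unphosphorylated MARCKS effector domain inhibits calcium-triggered acrosomal exocytosis in permeabilized human sperm, and that phosphorylation by PKCβII abolishes this inhibition at 1 µM. They would not identify the binding partner involved or establish that endogenous MARCKS is regulated by that particular isoform.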